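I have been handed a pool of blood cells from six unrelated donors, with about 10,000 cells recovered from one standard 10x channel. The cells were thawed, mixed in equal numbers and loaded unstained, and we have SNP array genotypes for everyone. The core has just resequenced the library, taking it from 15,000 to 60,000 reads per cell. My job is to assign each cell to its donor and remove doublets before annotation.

I will merge both runs and give all the reads to our usual genotype demultiplexer, along with the six donors' genotypes.

Does the fourfold jump in depth call for anything special? It would if these were sample tag counts going into HTODemux or GMM-Demux. Past an optimal tag depth, those callers can increasingly label singlets as doublets, possibly because background from a second tag starts to look positive. I would then favor demux_tags or deMULTIplex2 and downsample the tag reads to see how the calls move.

But these cells went in unstained, so there is no tag library and no tag caller. Identity comes from variants in the transcripts. More reads cover more informative sites, which generally helps, and I have no reason to thin them.

The rest is routine. At 0.8% per 1,000 recovered cells, I expect about 8% doublets. Five sixths of those should mix donors, making roughly 7% of barcodes. I will compare the calls with that figure, remove doublets and ambiguous barcodes, and start annotating.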